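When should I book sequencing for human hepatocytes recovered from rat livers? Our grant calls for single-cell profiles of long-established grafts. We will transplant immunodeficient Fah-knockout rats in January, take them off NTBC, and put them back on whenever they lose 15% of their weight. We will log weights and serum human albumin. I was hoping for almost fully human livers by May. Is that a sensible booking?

Aim for August, and change the dosing first, or you may have nothing to sequence. A rat can hold its weight while its liver fails, so your trigger will often come too late. Tightening it to 10% does not make it dependable.

Put rescue on the calendar. From maintenance at 5 mg/L NTBC, start an eleven-day rotation one week before surgery: **0.2 mg/L for seven days, then 5 mg/L for four**, continuing until harvest. Give intraperitoneal retrorsine at 30 mg/kg a fortnight before delivering 2.5 million cells by the portal vein.

The lower dose is still lethal if prolonged. Expect to lose around half with nine-day stretches, however well they look beforehand. Keep weighing for early rescue and humane endpoints.

Good grafts may approach one-third of the liver by seven months, while others plateau. Choose animals by albumin and confirm with human-marker staining across three lobes.

Supporting data are sparse, so try repeated cycles in some ungrafted rats and examine survival, transaminases, and fibrosis before paying a deposit.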